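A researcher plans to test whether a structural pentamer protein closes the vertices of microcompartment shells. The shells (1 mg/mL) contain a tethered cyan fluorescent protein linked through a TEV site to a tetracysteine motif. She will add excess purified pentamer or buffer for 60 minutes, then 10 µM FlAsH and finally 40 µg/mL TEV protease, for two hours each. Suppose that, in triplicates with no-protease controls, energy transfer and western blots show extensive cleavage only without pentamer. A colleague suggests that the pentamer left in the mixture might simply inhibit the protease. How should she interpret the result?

Your colleague's alternative would give the same readout, since both energy transfer and the blot report cleavage without showing why it stopped. The no-protease controls don't separate the two explanations either, so the question is whether inhibition is plausible at these concentrations.

TEV at 40 µg/mL is roughly 1.5 µM. Assuming shells of several megadaltons, 1 mg/mL gives roughly 0.15 µM particles and 2 µM vertices, so a severalfold excess leaves perhaps 5 to 20 µM free pentamer. The tethered probe is probably also in the low micromolar range, which makes this a generous amount of enzyme for two hours. To turn extensive cleavage into almost none, the pentamer would have to remove around 90% or more of the activity, implying binding at about micromolar affinity or tighter.

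There is little reason to expect that from a small structural shell protein. TEV is highly sequence-specific and routinely works among much higher concentrations of unrelated protein. Even a leftover TEV site in the pentamer construct would compete weakly, since the Michaelis constant is typically tens of micromolar or more, and that competitor would be consumed. Carryover of something inhibitory, such as zinc, is also unlikely with purified protein and a matched buffer.

By contrast, the physical explanation fits well. A vacant vertex is several nanometres wide and can admit a 27 kDa protease, while a capped shell has only small pores. The blot also shows that the difference is real cleavage, so altered FlAsH access or fluorescence cannot account for it.

She should interpret the result as good evidence that the pentamer caps the vertices and keeps TEV away from the probe. This shows closure to protein-sized molecules, though not to small ones. Digesting a soluble TEV substrate with and without pentamer would answer the colleague cheaply, but I would expect equal cleavage, and the interpretation needn't wait for it.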